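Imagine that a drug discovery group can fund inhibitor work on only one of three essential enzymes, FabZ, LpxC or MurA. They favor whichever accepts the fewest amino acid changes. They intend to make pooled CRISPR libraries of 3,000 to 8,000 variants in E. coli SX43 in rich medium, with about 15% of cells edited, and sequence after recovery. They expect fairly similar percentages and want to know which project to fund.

**1. Can the recovery percentages settle the choice?**

They should not settle it alone. Some edits detected at recovery disappear during further growth, and the loss differs between libraries. With final percentages that can lie within ten points of one another, this could change which enzyme looks least tolerant. The group should compare all three after about 15 more generations, when dropout has largely leveled off.

**2. How should they obtain the numbers?**

They should build independent libraries to confirm agreement, sequence after recovery, and estimate coverage from designed synonymous edits. After overnight expansion, they take a generation-zero sample and split each library into three cultures. They keep OD600 at or below 0.5 and transfer at least 4 × 10^7 cells each time. Summing log2(final OD/starting OD) across passages, they sample at 5, 10 and 15 generations.

Only chromosomal reads with both the substitution and its accompanying silent edits count. They subsample to equal reads per variant and plot the fraction of edits with fewer than ten reads against generations. If known lethal edits are still falling, longer passaging is worth trying. If many synonymous edits vanish, they should check depth and bottlenecks. Tolerance is the number of edits with a mean count above zero at the endpoint, divided by the number designed.

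For variants with at least five starting reads, they regress log frequency on generations with inverse Poisson variance weights and subtract the modal slope. Survivors at least two standard deviations below zero are flagged as impaired or still disappearing.

**3. What should the funding decision rest on?**

The late endpoint is workable, but has not been shown to classify viability better, and missing variants may be viable slow growers. Surprising survivors need individual rebuilding before being called functional. The group should choose using the shared 15-generation ranking, with each gene's drop since recovery shown beside it.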